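Reading quickly, I'd have taken a flat light-scattering trace to mean that an additive had saved a protein from freezing damage. In fact nearly all the protein may already be in clumps that have merely stopped growing. The real test is how much stays dissolved after centrifuging.

I'd also have approved tiny channels freshly cast in a water-softening plastic, since they reproduce the mould so well. But soaking and sealing can flatten them badly, and only a later cross-section shows it. Meeting an easy requirement doesn't guarantee meeting a harder one.

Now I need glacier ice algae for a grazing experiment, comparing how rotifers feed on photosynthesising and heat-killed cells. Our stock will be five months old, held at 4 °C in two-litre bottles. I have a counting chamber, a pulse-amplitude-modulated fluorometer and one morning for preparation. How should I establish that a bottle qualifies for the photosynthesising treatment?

My label claims ongoing work, while the handiest measurement, Fv/Fm, shows only potential. It would be my flat trace or fresh casting, with electron flow in light as the harder requirement. I could end up comparing idle cells with killed ones, and concluding that grazers are indifferent to photosynthetic activity.

Stored this long, ice algae can have Fv/Fm near 0.5, just like active field cells, without any detectable electron transport. Pigmented cells can lack it too, so counting won't do. I'll give each bottle's sample ten minutes of darkness, then a rapid light curve of nine 20-second steps up to roughly 3,500 µmol photons m⁻² s⁻¹. Measurable transport qualifies a bottle. Any that I don't get to will be recorded only as having variable fluorescence, if they do.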